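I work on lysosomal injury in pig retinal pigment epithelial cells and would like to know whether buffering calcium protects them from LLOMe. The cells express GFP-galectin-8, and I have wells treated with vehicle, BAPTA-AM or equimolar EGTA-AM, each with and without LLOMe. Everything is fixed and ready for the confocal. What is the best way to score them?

Immunostain for endogenous galectin-3 and use that to compare damage. Galectin-8 recruitment can need local Ca²⁺ leakage, so BAPTA-AM could remove your GFP puncta without protecting anything, whereas galectin-3 recruitment survives chelation. Count galectin-3-positive lysosomes independently of GFP, subtract each arm's mean without LLOMe, and compare arms within experiments. Report GFP-galectin-8 separately. The dependence is untested for LLOMe and overexpressed reporters, so look for galectin-3-positive lysosomes that lose GFP under chelation. Because galectin-3 favours extensive damage, check small lesions and any apparent protection by release of preloaded dextran.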